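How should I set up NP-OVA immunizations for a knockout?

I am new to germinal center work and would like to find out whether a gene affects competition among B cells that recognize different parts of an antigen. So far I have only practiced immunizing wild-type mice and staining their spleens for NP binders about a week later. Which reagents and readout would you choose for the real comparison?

Use two lightly haptenated conjugates, approximately NP3-OVA and NP9-OVA, and stain day 8 germinal centers with both NP-PE and OVA tetramers. First confirm in wild types that OVA leads with the former and NP with the latter, with the runner-up still measurable. At around 17 haptens or more, NP overwhelms its competitors and your phenotype may disappear.

Compare genotypes on the per-mouse ratio of normal leader to runner-up. If the gene limits dominance, knockouts should exaggerate whichever specificity leads. Evidence is limited to one gene, so check that your reversal repeats.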